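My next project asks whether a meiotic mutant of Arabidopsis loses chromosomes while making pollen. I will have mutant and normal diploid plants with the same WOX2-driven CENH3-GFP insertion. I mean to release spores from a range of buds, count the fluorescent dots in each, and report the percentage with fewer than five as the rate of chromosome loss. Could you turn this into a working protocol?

That percentage would overstate loss in two ways. First, young spores typically show one dot of the plant's own fluorescence, as do meiocytes and tetrads. It disappears at the mid-uninucleate stage, before your reporter appears in late uninucleate spores. Pooling buds would make healthy young cells look four chromosomes short.

Begin by imaging nontransgenic and normal reporter plants under the same settings, from tetrads to binucleate spores. Other groups' results are not uniform, so your own controls must set the window. Choose a stage with no dot in nontransgenic spores, five in most reporter nuclei, and more than five in none.

Second, about one normal spore in seven counts low even at the right stage. Whether overlap, incomplete loading or something else is responsible, the diploid provides your baseline. Compare distributions from whole-nucleus z-stacks, with three replicates of at least 100 spores per genotype.

Count late uninucleate spores if they qualify, and use spreads if no stage does. Report loss when an excess of low counts is confirmed by meiosis II spreads or tetrad micronuclei.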